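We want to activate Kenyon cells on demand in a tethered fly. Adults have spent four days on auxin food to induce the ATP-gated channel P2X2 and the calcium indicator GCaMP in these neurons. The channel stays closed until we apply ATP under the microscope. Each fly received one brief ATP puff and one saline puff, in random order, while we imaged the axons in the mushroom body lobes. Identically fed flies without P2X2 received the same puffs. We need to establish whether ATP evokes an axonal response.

**Choice of readout.** Axonal calcium can misrepresent excitability when an introduced channel has been altering a neuron's activity for days. Responses can then return to normal, probably through local compensation, even though spiking has almost stopped. Such experiments need spike counts against injected current, or failing that, imaging of cell bodies. Our channel was closed throughout induction, so the cells had no lasting disturbance to compensate for. We will analyse the lobe recordings as usual.

**Processing.** We will correct motion, outline the lobes blind to treatment and subtract background. We will calculate ΔF/F = (F − F0)/F0, where F0 is mean fluorescence before the puff, and average it over the same response window in every recording.

**Comparison.** Each fly will contribute one value, its ATP response minus its saline response. We will compare genotypes with Welch's t-test and report the difference with a 95% confidence interval.

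**Interpretation.** A larger value in P2X2 flies will be taken as evidence that ATP evokes an axonal response through the channel.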